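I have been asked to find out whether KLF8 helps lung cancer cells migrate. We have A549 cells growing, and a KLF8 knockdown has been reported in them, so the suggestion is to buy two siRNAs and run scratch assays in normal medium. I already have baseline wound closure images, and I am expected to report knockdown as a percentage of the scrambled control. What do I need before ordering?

I need evidence that there is KLF8 to silence. Its mRNA is nearly absent from untreated A549, so any phenotype would probably be off-target, and percentages would conceal the faint baseline. I will verify this in control samples from several unrelated RNA-seq studies, calculating 1,000,000 × KLF8 / protein-coding total. Values consistently below about one, with TBP well detected, outweigh the paper and send me to an expressing line. Stocks differ, so convincing raw Ct values and protein in ours could change my mind. I will order only once expression is clear.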